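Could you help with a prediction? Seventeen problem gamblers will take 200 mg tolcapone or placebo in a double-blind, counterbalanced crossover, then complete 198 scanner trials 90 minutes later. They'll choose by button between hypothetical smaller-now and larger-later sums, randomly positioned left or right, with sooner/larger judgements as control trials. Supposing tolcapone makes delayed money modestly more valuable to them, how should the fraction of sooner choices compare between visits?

Each choice compares an immediate sum with the discounted value of a later one. If tolcapone modestly raises the value of delayed money, offers on which the immediate sum narrowly won under placebo will tend to tip towards waiting, while strongly favoured options will rarely change.

One risk is that too few offers lie near a participant's indifference point. Someone who takes the immediate sum whatever the alternative could value delayed money somewhat more without changing a single response. To erase the group effect, however, nearly all participants would have to be that far from indifference. With a reasonable spread of amounts and delays, a few extreme choosers would only dilute the shift.

Another possibility is that a dopaminergic drug alters attention or button pressing. Random left and right placement prevents a side preference from systematically favouring either reward. Careless responding would pull the fraction towards one half, but it would have to be substantial to hide the valuation change, and the sooner/larger control judgements should expose a lapse of that size. Timing is also suitable, since tolcapone peaks at roughly two hours, during the task.

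The fraction of sooner choices, calculated from the preference trials alone, should therefore be modestly lower on the tolcapone visit than on the placebo visit. The size of the fall depends on how many offers are close calls, and it need not appear in every participant or reach significance with seventeen people.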